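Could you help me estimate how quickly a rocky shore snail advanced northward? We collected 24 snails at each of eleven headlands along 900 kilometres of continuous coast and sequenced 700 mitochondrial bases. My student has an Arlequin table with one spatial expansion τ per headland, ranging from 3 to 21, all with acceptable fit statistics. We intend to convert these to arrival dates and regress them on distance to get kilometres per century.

Your slope depends on those values measuring local arrival, and they may not. Where pairwise differences have two nonzero modes, τ usually tracks the stronger, even with an acceptable fit. Chance changes in which mode dominates could produce your whole sevenfold range.

1. Draw each headland's histogram beneath its fitted curve, and record which mode τ follows.
2. Combine the headlands to reveal modes missing locally, and verify that each recurs in separate samples.
3. If two recur, or the estimates form two clusters, suspend the regression. Run 1,000 spatial coalescent replicates each of one expansion and two, using your sampling design and times taken from the modes. Compare means and 95% envelopes with your histograms, and see whether single replicates scatter as your headlands do.
4. Convert each supported mode to years by multiplying by generation time and dividing by 1,400 times the per-site, per-generation mutation rate.

If a shared history reproduces the scatter, report age ranges without a speed. Keep any two-event interpretation tentative until nuclear loci agree, since old subdivision can mimic it.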